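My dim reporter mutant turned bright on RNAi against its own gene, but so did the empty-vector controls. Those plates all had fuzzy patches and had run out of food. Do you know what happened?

Most likely starvation or the fuzzy patches, probably mold, turned them bright. Either can induce reporters or increase gut autofluorescence. Since the empty-vector controls brightened too, these plates can't tell you whether the RNAi did anything.

Bleach the strain and keep it well fed for two or three generations, as starvation effects can linger. Repeat on fresh carbenicillin/IPTG plates with concentrated bacteria and about 30 to 50 worms each, scoring at the same stage before food runs low. Include worms without the reporter to check autofluorescence, and a clean, deliberately starved plate to test hunger alone.

If fed controls stay dim and only the RNAi worms brighten, the effect is real. If both are still bright, compare with OP50 for a diet effect, then genotype the strain or thaw a fresh stock.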